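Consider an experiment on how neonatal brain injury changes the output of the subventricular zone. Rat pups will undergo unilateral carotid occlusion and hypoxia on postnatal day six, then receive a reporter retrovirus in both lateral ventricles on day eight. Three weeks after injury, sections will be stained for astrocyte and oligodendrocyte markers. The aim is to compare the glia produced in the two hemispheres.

The injured hemisphere yields fewer labeled cells, a gap already apparent 48 hours after injection. Conventional retroviruses mark only dividing cells, and the leading explanation is that injury leaves fewer dividing progenitors to infect, with death after infection and poorer viral access as less likely alternatives. Equal sampling therefore gives the thinnest data on the side of greatest interest.

Begin with a few pups, including hypoxia-only shams to check that the opposite hemisphere is a fair baseline. In matched sections, calculate R = injured labeled count / contralateral labeled count, both 48 hours after injection and at the endpoint. If endpoint R is low, first try examining about 1/R times as much injured tissue. An R of 0.5 would call for twice the sections.

The smaller total also changes what percentages mean. For any fate, the injured-to-contralateral count ratio is R × (injured fraction / contralateral fraction), all from the same region and time. With R at 0.5, a doubled astrocyte share means no extra astrocytes. Report counts per matched section beside fractions, and claim more labeled cells of a fate only when that product exceeds 1.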